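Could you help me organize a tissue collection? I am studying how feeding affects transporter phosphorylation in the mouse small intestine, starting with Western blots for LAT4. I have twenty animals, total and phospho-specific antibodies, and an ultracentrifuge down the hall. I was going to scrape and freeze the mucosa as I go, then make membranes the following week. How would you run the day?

Gut contents carry digestive proteases, and scraping probably works them into ruptured cells, which can leave LAT4 unblottable. Schedule time to isolate villi instead, because phosphorylation changes remain measurable afterward.

Use ice-cold, calcium- and magnesium-free PBS containing protease and phosphatase inhibitors. Wipe each opened intestine gently, wash it vigorously three times, and give it 30 minutes rotating in 2 mM EDTA. Transfer to fresh PBS and invert to shed villi. Pellet, rinse, lyse, and prepare membranes before freezing.

The evidence is informal, so rehearse on one spare mouse and confirm full-length LAT4.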